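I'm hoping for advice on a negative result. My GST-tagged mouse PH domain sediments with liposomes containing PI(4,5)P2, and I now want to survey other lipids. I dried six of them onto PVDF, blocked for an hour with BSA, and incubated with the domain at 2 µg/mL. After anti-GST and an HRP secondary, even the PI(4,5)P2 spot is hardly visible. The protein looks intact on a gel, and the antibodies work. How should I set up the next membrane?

Lipid head groups extend less than about 1.5 nm, which makes them small beside a BSA molecule. Blocker that gets there first may bury them. That explanation remains a hypothesis, but blocking in advance can cost you the signal, so let your domain and the BSA reach the membrane at the same moment.

1. Spot 0.5–1 µL of each lipid in 65:35:8 chloroform:methanol:water, using tenfold dilutions from 10 to 0.01 mg/mL. Allow 30–60 minutes for drying.
2. On the day, dissolve BSA to 3% in PBS with 0.1% Tween 20, and add your domain at 2 µg/mL.
3. Lay the dry membrane in this solution with no earlier blocking step. Rock for 1.5 hours at room temperature.
4. Wash four times for 10 minutes in PBS with Tween. Apply each antibody for an hour in blocking buffer, repeating the washes after each.

The size of any gain is uncertain, so give a pre-blocked strip the same 1.5 hours with protein and capture both in one exposure. Include GST alone and a solvent spot, and verify new partners with your liposome assay.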